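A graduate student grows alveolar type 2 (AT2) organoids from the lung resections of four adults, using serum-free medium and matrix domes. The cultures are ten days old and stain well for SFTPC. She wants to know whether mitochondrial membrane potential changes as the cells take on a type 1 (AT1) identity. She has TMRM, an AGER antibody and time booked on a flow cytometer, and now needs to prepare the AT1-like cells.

**1. Which medium should she use?**

She should keep complete expansion medium, including CHIR99021, growth factors and the usual inhibitors, and add a LATS inhibitor. A borrowed starting dose is 10 µM TRULI, renewed every two to three days for a week. This activates YAP and induces AGER while growth continues.

**2. Why not also withdraw Wnt activators and growth factors?**

Withdrawal gives strong markers, but adult organoids can become compact, vacuolated and hard to separate intact. A low TMRM signal could then reflect injury. The viability benefit of complete medium has not been quantified, so she should count live AGER-positive singlets from spare domes.

**3. How should she harvest and interpret the cells?**

She should digest in TrypLE at 37°C, pipetting and inspecting every four minutes until most cells are single, which may take thirty minutes. After a cold wash, she should rewarm them, load TMRM and confirm an uncoupler response. AT2 cells persist, so she must validate an AGER gate and regard the positive cells as largely transitional.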